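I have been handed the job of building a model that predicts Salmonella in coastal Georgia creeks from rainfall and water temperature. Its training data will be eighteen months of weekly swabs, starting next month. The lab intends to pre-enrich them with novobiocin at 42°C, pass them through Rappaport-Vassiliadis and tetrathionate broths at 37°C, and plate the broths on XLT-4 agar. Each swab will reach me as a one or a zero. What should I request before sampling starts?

I should request that no swab receive a zero until its pre-enrichment has also been streaked straight onto XLT-4. In southeastern US creek swabs handled this way, the two broths can together miss about a fifth of the positives or more. Their recovery also changes with the season, as my predictors do. My temperature coefficient could therefore describe culture failure as much as creek contamination, and collecting more swabs would not remove that bias.

The lab, working at biosafety level 2, should keep every pre-enrichment and plate it whenever both broths are negative. Plates need 24–48 hours at 37°C. Suspect colonies must be purified and confirmed with Salmonella antiserum, with PCR for doubtful ones. The best way to hold pre-enrichments is unsettled, so refrigeration is only a first thing to try. Streaking them all on the day of broth transfer avoids storage entirely.

I will ask for that same-day streak throughout the eighteen months, add a column for recovery route, and fit the model with every confirmed swab coded as one.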